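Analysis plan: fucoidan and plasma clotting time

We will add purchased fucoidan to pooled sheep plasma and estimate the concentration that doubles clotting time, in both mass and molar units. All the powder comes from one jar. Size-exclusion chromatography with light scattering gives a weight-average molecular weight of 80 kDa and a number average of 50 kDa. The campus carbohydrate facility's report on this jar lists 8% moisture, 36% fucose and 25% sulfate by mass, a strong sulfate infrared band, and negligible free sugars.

A hurried conversion to molarity can assign a concentration to a substance that is not in the tube. This happens when a powder's identity rests on its label and apparent size, because a product with no detectable fucoidan can still return a believable molecular weight. Here, an independent facility has found abundant fucose and sulfate in the very jar we will use. Its identity is established, so we will proceed without further composition tests.

1. Prepare a stock containing 1.00 mg of dry material per mL. With 8% moisture, this requires 10.9 mg of powder in a final volume of 10.0 mL of saline.

2. Calculate molarity by dividing grams per litre by the number-average molecular weight, which is the appropriate average for counting chains. The stock is 1.00/50,000 mol/L, or about 20 µM.

3. Run a broad pilot dilution series to locate the useful range. Then choose at least six concentrations that bracket a doubling of clotting time.

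4. Measure activated partial thromboplastin time at 37 °C, adding the same volume to every plasma aliquot. Include saline blanks and a heparin positive control, and randomize the running order.

5. Repeat the series on three days with freshly prepared stocks. Average duplicate readings within each day and divide by that day's blank. Record samples that never clot as exceeding the instrument's limit.

6. Interpolate the concentration giving a ratio of two for each day, and report the mean and spread. If no concentration reaches that ratio, say so without extrapolating.

7. Give the result in µg/mL and as an approximate molarity, together with the lot number, both molecular weight averages and the facility's report.

We will call the material fucoidan throughout. Its composition does not guarantee anticoagulant activity, so a weak response with working controls will be reported as a finding about this lot.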